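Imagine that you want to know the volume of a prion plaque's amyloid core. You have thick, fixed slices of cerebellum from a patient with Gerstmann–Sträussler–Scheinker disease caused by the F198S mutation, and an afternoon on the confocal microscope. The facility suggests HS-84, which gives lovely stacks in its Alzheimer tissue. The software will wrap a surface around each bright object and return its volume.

Build your surfaces from thioflavin S staining, and confirm what they enclose with antibodies. HS-84 is an oligothiophene, and in F198S cerebellum both it and pFTAA can leave real prion protein (PrP) amyloid unlit. What glows is the material around it. Your software would reconstruct the wrapping and discard the core as background. Since a core is roughly 30 µm across and a whole plaque about six times wider, that is a serious error.

So take neighbouring sections and stain them with thioflavin S, HS-84, a mid-region PrP antibody and an amyloid-β antibody. Keep formic acid away from the dye sections, and run that Alzheimer tissue alongside to show that HS-84 worked. Outline the thioflavin-positive, PrP-positive centres and trim away any amyloid-β rim, because thioflavin binds that too. Core volume is then the retained voxel count multiplied by the voxel volume.

Both oligothiophenes label A117V neocortical plaques, but success there does not transfer between variants. The evidence is limited and qualitative, and the rim is only probably amyloid-β, so test yours by double labelling.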